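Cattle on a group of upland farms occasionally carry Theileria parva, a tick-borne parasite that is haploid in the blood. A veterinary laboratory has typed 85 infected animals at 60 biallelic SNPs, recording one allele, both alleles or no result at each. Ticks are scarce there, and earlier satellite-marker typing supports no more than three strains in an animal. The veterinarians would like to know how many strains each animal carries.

A haploid strain contributes one allele per locus, so a true mixed call requires at least two strains. If an allele has frequency p, then m unrelated strains all carry it with probability p^m and all lack it with probability (1 − p)^m. Subtracting both from one gives the chance of a mixed call:

H = 1 − p^m − (1 − p)^m.

THE REAL McCOIL's categorical method combines these probabilities across loci, fitting strain counts and frequencies together up to a ceiling called maxCOI. Because H rises with m, one might expect unmixed animals to stay at one strain under any ceiling. That protection can fail when transmission is low. Single-strain samples, especially those rich in missing or minor-allele calls, can land in the teens under a ceiling of 20. Poor frequency estimates or poor convergence may be responsible.

Begin by setting maxCOI to 3, from the independent typing, with the starting value M0 no higher. This choice matters most, because it excludes counts that have no local support.

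Next, verify that at least 20 infected animals were called at every locus, and list each animal's shares of missing, mixed and minor-allele-only calls. Average H over its called loci using its fitted count. For example, three strains at p = 0.25 predict mixed calls at about 56% of loci. An animal assigned three strains with almost no mixed calls is suspect.

Finally, refit with ceilings such as 6 and 12 and with different starts. Unmixed animals whose counts climb reveal artifacts. Animals held at 3 with enough mixed calls for more strains justify a higher ceiling.

The evidence comes from malaria simulations with known maxima, so check the transfer to cattle using samples of known strain composition. Do not carry this tight ceiling over to heavily exposed herds, where it would hide real mixtures.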